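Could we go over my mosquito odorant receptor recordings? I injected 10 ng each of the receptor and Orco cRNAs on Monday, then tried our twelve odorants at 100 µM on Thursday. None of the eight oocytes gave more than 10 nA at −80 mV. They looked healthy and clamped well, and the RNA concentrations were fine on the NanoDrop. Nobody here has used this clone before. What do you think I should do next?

Try the Orco agonist VUAA1 next, at 50 to 100 µM. It activates the channel without an odorant, so it separates failed expression from a panel that lacks the right ligand. Include water-injected cells and, if available, a proven receptor with its ligand.

1. If VUAA1 works, Orco is expressed, and a missing ligand is my first guess, since many mosquito receptors are narrowly tuned. Screen more widely using fresh blends of five to ten compounds at 100 µM each, including ligands of related receptors. Orco also responds alone, so compare with Orco-only cells. A much larger response from the pair suggests that your receptor is assembling.
2. If VUAA1 fails, run both cRNAs on a denaturing gel, because the NanoDrop can't detect degradation. Check capping, promoter and linearization site, then inject about 25 ng each and record on days four to seven.
3. Either way, sequence the whole untested clone and compare it with orthologs for missing exons or a truncated start.

Test any remaining oocytes now, as the extra incubation may help. Make odorant dilutions that day in capped glass, since volatile compounds disappear quickly. If controls work but a broad screen stays blank, tag the receptor's N terminus to check surface expression, or try a codon-optimized version.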